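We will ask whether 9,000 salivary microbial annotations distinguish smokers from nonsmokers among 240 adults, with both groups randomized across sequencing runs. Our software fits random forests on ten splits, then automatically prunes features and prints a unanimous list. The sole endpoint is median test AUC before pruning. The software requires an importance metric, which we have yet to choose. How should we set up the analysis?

Reviewers will think first of batch effects, but randomization keeps sequencing run from systematically tracking smoking.

The software does keep only features that pass a threshold every time, and such lists shrink when ranks fluctuate. SHAP can empty one that Gini averaged over 20 forests would preserve, and repeated pruning can drop informative features from easily separated groups, all at similar accuracy. Reports on the metrics are mixed, so anyone relying on that list should compare them on the same splits.

Those losses can mislead only if the conclusion depends on which features survive. Your endpoint is computed before any are removed, and calculating importance doesn't change a fitted forest's predictions. Even an empty list would leave your answer intact. Accept the software's default metric, and report the unpruned test AUC with its spread across splits.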